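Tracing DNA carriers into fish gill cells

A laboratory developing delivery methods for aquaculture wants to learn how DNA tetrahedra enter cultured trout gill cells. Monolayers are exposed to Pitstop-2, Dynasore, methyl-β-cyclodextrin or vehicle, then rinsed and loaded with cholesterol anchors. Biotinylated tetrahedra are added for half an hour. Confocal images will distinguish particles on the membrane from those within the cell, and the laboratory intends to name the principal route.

Expect the treated cells to carry fewer particles in both places. Although a cholesterol anchor should not need the endocytic machinery, inhibitor pretreatment can reduce attachment. A cell that captures fewer particles has fewer to take in, so ranking drugs by internal signal may point to the wrong route. Nor must blocked particles pile up outside, since binding from the medium leaves the total free to change.

1. Titrate each drug against cell health and surface binding. The usable range may be narrow.

2. Keep buffer and treatment order identical throughout, and check anchor loading with a fluorescent complementary strand.

3. Fix the cells and saturate external biotin with one colour of streptavidin. Permeabilise, then apply a second colour. Cells left unpermeabilised should show almost none of the second.

4. Subtract background and calculate, from signals per cell, S = treated surface / vehicle surface and I = treated internal / vehicle internal. Never compare raw intensities between dyes.

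5. Compare I with S, which is the decisive step. If I lies well below S, entry is probably impaired beyond the loss of binding. If they fall together, poorer attachment could explain the result.

6. Use I/S only as a guide, because uptake does not scale proportionally with binding. Vary the anchor or particle dose in vehicle-treated cells, plot internal against surface signal, and see whether inhibited cells lie below the curve.

7. Test any assignment with unanchored particles, a binding assay at 4 °C, and a second attachment chemistry. The last matters especially for cyclodextrin, which may interfere with cholesterol anchoring. In cells from a cold-water fish, verify that chilling actually stops entry.

The evidence for binding loss comes from one cell type and particle shape, and its cause is unknown. Several of these controls are reasoned but untested, so let the gill cells' own surface measurements establish the size of the effect.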